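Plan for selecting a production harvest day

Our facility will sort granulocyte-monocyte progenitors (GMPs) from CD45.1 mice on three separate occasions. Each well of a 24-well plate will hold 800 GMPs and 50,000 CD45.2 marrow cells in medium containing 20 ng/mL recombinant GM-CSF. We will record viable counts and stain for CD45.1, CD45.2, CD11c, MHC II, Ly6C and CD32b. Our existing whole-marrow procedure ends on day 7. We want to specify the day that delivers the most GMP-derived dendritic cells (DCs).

The search will extend to day 21, with the maximum expected in the third week. The existing endpoint mainly captures the progeny of monocyte-dendritic cell progenitors (MDPs). Because GMP-derived DCs crest one to two weeks later, testing only days 7, 8 and 9 would merely identify the best of three premature dates. We will not try to shorten the wait with more cells or cytokine. The lag appears intrinsic, and GM-CSF above roughly 10 ng/mL reportedly alters yield without altering timing.

For every sort, we will first allocate triplicate wells to each of days 7, 14, 17 and 21. All remaining wells will have a half-volume change of GM-CSF medium twice weekly, three to four days apart. Sparse DCs on day 7 will not be grounds for discarding a plate.

On each sampling day, we will lift the nonadherent and loosely adherent cells by gentle pipetting alone and count them. We will gate live CD45.1+ CD45.2-negative cells and then the CD11c+ MHC II-high subset. Macrophage-like cells and the Ly6C-negative, CD32b-positive precursors with intermediate MHC II will be left out.

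Next we will compute DCs per well as viable count × CD45.1 donor fraction × DC fraction within that donor gate. Triplicates will be averaged within each sort, and the day with the largest mean across sorts will become the production day. The richest percentage will not decide it, since total cells may be falling by then.

Finally, we will sort DCs on that day using the same gates and check that the majority express CD32b. A prior staining with and without CD16/32 block will reveal any masking. CD45.1 will establish ancestry, as older MDP-derived DCs also acquire CD32b.

Provisional sorter bookings will cover days 16–21. That estimate derives from one laboratory's conditioned-medium cultures, so the peak in our recombinant medium remains to be measured.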